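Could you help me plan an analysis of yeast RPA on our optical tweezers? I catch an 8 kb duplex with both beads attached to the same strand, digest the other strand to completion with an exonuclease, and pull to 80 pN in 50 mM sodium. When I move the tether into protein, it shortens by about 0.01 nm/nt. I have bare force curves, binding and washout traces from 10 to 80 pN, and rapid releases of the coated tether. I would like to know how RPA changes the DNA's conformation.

You can analyze this shortening directly as a change in the bound strand. The time to hesitate is when the substrate is a force-melted duplex with its peeled complement still attached. A protein that links the two strands then splits the tension between them, which shortens the tether by about 0.05 nm/nt at 80 pN without compacting anything. Your digestion removed the complement, so one strand carries the load throughout.

Start by fitting the bare curves to an extensible freely jointed chain. At each force, subtract the protein-bound plateau from the bare extension and divide by the number of nucleotides.

Next, take koff from washout and calculate kon = (kobs − koff)/c, where kobs is the observed binding rate at concentration c. For simple reversible binding, occupancy is c/(c + koff/kon). This tells you whether a small amplitude just means sparse coverage.

Finally, fit the rapid releases for contour length and persistence length. Expect more compaction as tension falls, and remember that below about 10 pN, RPA can also lengthen the tether by opening secondary structure.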